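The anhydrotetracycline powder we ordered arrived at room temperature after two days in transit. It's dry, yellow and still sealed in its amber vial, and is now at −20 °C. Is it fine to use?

Yes, it's fine to use. Dry anhydrotetracycline, sealed and protected from light, tolerates a couple of days at room temperature and is commonly shipped that way. Yellow is its normal colour.

Let the vial warm up before opening so that moisture doesn't condense on the powder. A stock of 1 to 2 mg/mL in ethanol or DMSO suits most purposes. Keep it in small, foil-wrapped aliquots at −20 °C, and shield plates and cultures too, since it is much more sensitive to light in solution.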